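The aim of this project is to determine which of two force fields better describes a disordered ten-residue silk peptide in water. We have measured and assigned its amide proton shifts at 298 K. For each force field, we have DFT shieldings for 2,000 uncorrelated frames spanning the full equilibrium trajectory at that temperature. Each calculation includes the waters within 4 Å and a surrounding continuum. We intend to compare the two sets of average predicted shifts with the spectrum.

We will retain the explicit waters and compare ensemble averages in the ordinary way. Hydration shells become a liability when two conformations are contrasted using about five frames apiece, because chance water placement then overwhelms the structural signal. Continuum alone is preferable in that case, as its offset cancels between conformations.

Our averages contain 2,000 uncorrelated frames, making their standard errors about one forty-fifth of the frame-to-frame spread. Water placement is thus averaged much as it is in the sample. We also need absolute amide proton values, which a continuum alone would underestimate with nothing to cancel the error.

The analysis will run as follows.

1. We will turn shieldings into shifts through δ = σ(reference) − σ + δ(reference), using one reference calculation for both force fields.
2. We will average each amide proton over all frames and calculate its standard error as s/√2000, where s is the standard deviation across frames.
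3. We will confirm convergence by dividing each trajectory into ten consecutive blocks. If the block means imply greater uncertainty, we will report that larger estimate.
4. We will subtract measured from predicted shifts and report both the mean residual and the root mean square residual for each force field.
5. We will repeat the comparison after removing each mean residual, since a uniform error may come from the functional or the reference.
6. We will resample the blocks to obtain a 95% interval for the difference in root mean square residual. We will prefer a force field only if that interval excludes zero and the ranking survives step 5.

Published experience with solvent models is mixed, so the analyst should check that the averaging suffices here by plotting each running mean against frame count. Those curves should settle well within the differences being interpreted. Any conclusion will apply to this peptide's amide protons, since agreement with averaged shifts does not uniquely establish the underlying conformations.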